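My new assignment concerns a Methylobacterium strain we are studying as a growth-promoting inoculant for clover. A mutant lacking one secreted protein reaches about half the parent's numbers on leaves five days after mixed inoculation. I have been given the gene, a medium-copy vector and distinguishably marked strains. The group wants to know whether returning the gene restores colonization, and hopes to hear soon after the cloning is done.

The harvest date matters most. Day 5 is tempting because the defect is visible and the plasmid has had little time to disappear. But plasmid rescue of a subtle defect can emerge only well into the plateau, so an early negative would settle little. The evidence is narrow, from Pseudomonas effectors in bean, and the cause is untested. I need a time course for this organism.

First, I'll follow the parent's growth on clover and choose harvests during rapid growth, at the start of the plateau and late in it. Days 4, 7 and 14 suit Pseudomonas in bean, but mine may differ. I'll designate the last as primary and sow accordingly. If the defect proves transient, I must test while it lasts.

Second, I'll keep the native promoter, since constitutive expression can fail to rescue or impose its own cost.

Third, I'll compete the mutant and complemented mutant separately against the parent at 1:1. Both get sampled at every harvest, with at least three replicates in each of three experiments. I'll include an empty-vector control and patch colonies onto selective plates to measure retention.

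Fourth, I'll calculate the competitive index, CI = (test/parent on leaves) ÷ (test/parent in the inoculum), and analyze log CI.

Fifth, I'll judge each day separately. No significant gain over the mutant means no detectable rescue. A gain with CI below 1 means partial rescue. A gain with CI indistinguishable from 1 fits full rescue, provided the mutant is still impaired. I'll report confidence intervals so noise doesn't pass for recovery.

Finally, if even the late harvest shows nothing, I'll compete the parent carrying the construct against the plain parent on leaves and in rich medium. A leaf-only cost suggests a plant-specific effect, while a cost in medium suggests general burden. Independent deletions and a single-copy chromosomal construct would come next.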